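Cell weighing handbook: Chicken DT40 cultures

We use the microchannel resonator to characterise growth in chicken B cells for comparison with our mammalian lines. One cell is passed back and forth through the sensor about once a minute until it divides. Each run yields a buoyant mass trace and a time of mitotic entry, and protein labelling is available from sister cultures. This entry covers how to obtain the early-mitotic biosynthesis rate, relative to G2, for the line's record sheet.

The usual approach reads the untreated slope as biosynthesis, but animal cells swell on entering mitosis and may gain solute mass, even while protein labelling rises.

1. Weigh cells in vehicle or 10 µM EIPA, maintained from one to four hours before mitosis. Blocking sodium–proton exchange should limit swelling.
2. Adjust the dose until volume or density shows suppression with normal G2 growth. Evidence comes from one mouse line, so chicken cells need their own check. Time entry independently of swelling.
3. Give both groups ten-minute O-propargyl-puromycin pulses, comparing prophase with G2 in each sample. Avoid mitotic arrest, which suppresses growth. Translation must be unchanged, or a lower slope could reflect drug-impaired synthesis.
4. Calculate slope divided by mean mass for the final 30 minutes of G2 and opening 15 of mitosis. Use 4–10 minute sliding fits to exclude the slowdown before metaphase.
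5. Record the inhibited mitosis-to-G2 ratio as the biosynthesis proxy, and the vehicle mean minus the inhibited mean as swelling-associated. An excess that survives verified inhibition makes increased biosynthesis more plausible.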